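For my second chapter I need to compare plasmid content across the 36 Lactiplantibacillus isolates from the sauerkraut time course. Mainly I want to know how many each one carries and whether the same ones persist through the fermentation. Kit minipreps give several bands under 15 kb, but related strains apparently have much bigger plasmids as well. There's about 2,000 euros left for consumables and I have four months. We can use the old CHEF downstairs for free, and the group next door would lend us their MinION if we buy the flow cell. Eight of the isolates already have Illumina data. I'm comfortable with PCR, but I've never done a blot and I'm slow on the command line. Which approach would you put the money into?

I'd put the money into nanopore sequencing of all 36 isolates. Persistence is a question of identity, and a gel can't tell you whether two 40 kb bands are the same plasmid. One flow cell and a rapid barcoding kit should take roughly 1,500 to 1,800 euros, so get a quote first and ask whether the neighbours have spare barcodes.

1. Extract total DNA, since minipreps lose large plasmids. Use minimal subculturing, treat with 10 to 20 mg/ml lysozyme for an hour at 37 °C, and quantify by Qubit. Practise on a few isolates before ordering the flow cell, which has a limited shelf life.
2. Use rapid barcoding without size selection, because ligation preps underrepresent small circular plasmids. For 50-fold coverage you need about 6 Gb, which one good flow cell should deliver. Two batches of 18, with a wash between, let you use the 24-barcode kit and top up weak samples.
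3. Assemble with Hybracter, which includes a small-plasmid recovery step, or with Flye on Galaxy if you prefer a browser. Check against your eight Illumina datasets and your minipreps, as small plasmids can be missed or assembled as doubled copies.
4. Group plasmids by identity and shared length, starting around 99% over 90%, and inspect borderline cases. Compare chromosomes too, so you can distinguish a persisting strain from a plasmid shared between strains.
5. Spend the remainder on PCR to confirm key absences, and on S1-PFGE of six to eight isolates to check large plasmid sizes. Neither needs a blot.

Allow a month for DNA, two weeks for sequencing and six weeks for analysis, leaving the rest for checks. Ask now whether the neighbours' computer can handle high-accuracy basecalling.

If a provider quotes under about 45 euros per assembled genome, outsourcing is attractive, provided they retain small plasmids. If both options cost too much, group the isolates by rep-PCR and miniprep pattern, sequence a dozen representatives and track their plasmids by PCR.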